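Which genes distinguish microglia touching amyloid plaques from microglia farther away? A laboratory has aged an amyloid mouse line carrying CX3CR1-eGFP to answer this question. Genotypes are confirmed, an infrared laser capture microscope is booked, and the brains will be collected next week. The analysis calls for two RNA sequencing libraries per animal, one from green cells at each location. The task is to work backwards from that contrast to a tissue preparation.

Each read count comes from RNA in a cell that someone recognized on a dry slide. The contrast therefore requires both visible cells and intact transcripts.

Recognition depends on soluble eGFP, which usually shows poorly after direct freezing. Paraformaldehyde retains it by crosslinking, but also reduces the amount and quality of recoverable RNA. It follows that we need preservation without crosslinks.

Sucrose meets that requirement, possibly by reducing freezing damage and leakage, although that explanation is unproven. Perfuse with 20 ml of phosphate-buffered saline (PBS) followed by 20 ml of 20% sucrose in PBS. Refrigerate the unfixed brain overnight in 30% sucrose in PBS, then freeze it in −40 °C isopentane.

Capture also requires dryness, so take 8-µm sections through graded ethanol, xylene and vacuum drying. To locate plaques, insert one minute of 0.165% thiazine red in 75% ethanol, with three 15-second rinses in 75% ethanol, after the initial 70% bath.

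Verify both requirements on a pilot slide, looking for recognizable cells and an RNA integrity number above 8. Then pool about 400 cells per location per mouse.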